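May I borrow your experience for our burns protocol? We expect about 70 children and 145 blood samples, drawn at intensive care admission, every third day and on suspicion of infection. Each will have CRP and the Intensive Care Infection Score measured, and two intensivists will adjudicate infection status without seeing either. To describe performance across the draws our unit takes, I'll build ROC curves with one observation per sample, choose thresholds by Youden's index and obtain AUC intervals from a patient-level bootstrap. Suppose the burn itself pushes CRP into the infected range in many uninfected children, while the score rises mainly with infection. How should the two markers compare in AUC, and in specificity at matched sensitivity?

Let's sketch the infected and uninfected distributions for each marker. With CRP, the burn pushes many uninfected samples into the infected range, so the two overlap heavily. With the score, they stay further apart.

Now we ask what our tools were built on. Standard ROC intervals assume independent observations, whereas we have about two samples per child, and long-stay children contribute more. But our target is performance across the unit's draws, so that weighting is appropriate, and resampling whole children handles the correlation. Reversing the ranking would take a few heavily sampled children with very unusual marker behaviour, which is unlikely.

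The score itself was developed in adult intensive care and relies on blood cell changes reflecting infection more than age or injury. Children's counts differ and burns mobilise neutrophils, so adult cutoffs might not transfer. However, we're supposing that it still rises mainly with infection here, and we're choosing our own thresholds.

So we expect the score to have the higher AUC and higher specificity at matched sensitivity, because any CRP threshold that catches most infections also flags many uninfected burns. We should bootstrap the paired differences and compare specificity at a common sensitivity, since the two Youden thresholds will generally give different sensitivities.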